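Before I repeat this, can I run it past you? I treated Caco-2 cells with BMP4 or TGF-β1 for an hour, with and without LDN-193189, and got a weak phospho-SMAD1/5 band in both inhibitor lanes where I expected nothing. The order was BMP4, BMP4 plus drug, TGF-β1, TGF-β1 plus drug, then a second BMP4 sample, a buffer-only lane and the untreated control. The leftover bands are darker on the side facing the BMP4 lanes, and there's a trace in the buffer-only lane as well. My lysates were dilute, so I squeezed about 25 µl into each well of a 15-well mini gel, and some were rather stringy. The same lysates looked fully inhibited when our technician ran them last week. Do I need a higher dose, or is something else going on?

This looks like spillover between wells, so I wouldn't raise the dose. Both inhibitor lanes sit beside a BMP4 lane and are darker on that side, the buffer-only lane has signal, and the same lysates looked fully inhibited last week. Many 15-well mini gels hold only about 15 µl per well, and stringy DNA can drag sample out as you withdraw the tip.

Rerun the existing lysates before treating more cells:

- Shear the DNA with a few brief sonication pulses or passes through a 25 to 27 gauge needle. Heat in sample buffer, spin for five minutes at full speed and load the supernatant.
- Keep to 10 to 12 µl per well, or use a 10-well, 1.5 mm gel, which takes 25 µl comfortably. Using 4× or 6× sample buffer helps if you haven't already mixed them.
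- Rinse the wells, load slowly with gel-loading tips and start the run promptly.
- Group the untreated and inhibitor samples at one end, followed by a buffer lane, TGF-β1, another buffer lane and BMP4.

If the buffer lanes are clean and the leftover bands disappear, you're done. Should a buffer lane still show signal, check for torn well dividers or a gel pulling away from its plate, and use a fresh gel and fresh sample buffer.

An even, full-width band that persists beside a clean lane could be a little real residual signal, or simply a longer exposure than your technician used. Compare it with the untreated control and match exposures first. Only if it remains convincing would I try fresh LDN-193189 at 100, 300 and 1,000 nM with a 30 to 60 minute pretreatment. If it persists only with TGF-β1, that response can partly survive even 1 µM in some lines, so try adding 0.125 to 0.25 µM SB-431542 to partly inhibit the TGF-β receptor, checking that phospho-SMAD2 holds in your cells.

For the next harvest, lyse in about half the volume, roughly 100 µl per well of a six-well plate, with phosphatase inhibitors. That should let you load 15 to 20 µg without filling the wells.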